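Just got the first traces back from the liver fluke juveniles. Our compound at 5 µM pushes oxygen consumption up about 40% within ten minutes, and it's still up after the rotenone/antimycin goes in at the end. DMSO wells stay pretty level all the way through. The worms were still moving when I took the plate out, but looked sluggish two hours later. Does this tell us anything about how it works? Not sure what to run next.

It hints at uncoupling, but you can't say yet, because your DMSO wells didn't drop after rotenone/antimycin either. Without a response in the controls, persistence in the treated wells can't tell you whether the extra oxygen consumption is mitochondrial.

Most likely the inhibitors didn't reach their targets in intact worms at that dose and in that time. Alternatively, much of the resting consumption may be insensitive to them, or the stock or injection failed. Check that the ports emptied and that worm wells read clearly above blanks, then test the same aliquots on mammalian cells.

I'd next run a control plate with equal numbers of age-matched juveniles and at least five wells per condition. Titrate FCCP over roughly 1 to 10 µM, then compare rotenone/antimycin at 1, 5 and 10 µM each against sodium azide at 10 to 20 mM, reading for an hour. Azide is less selective but often works better in whole worms. You want a treatment that reliably abolishes the FCCP rise. Include your compound in worm-free wells to check for chemical oxygen consumption or sensor interference.

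Then test the compound at about 0.5 to 15 µM alongside FCCP, giving the validated inhibitor before it in some wells and afterwards in others. If both rises are blocked, the effect depends on the respiratory chain. Uncoupling becomes the leading explanation if the compound also lowers membrane potential by TMRE and still raises OCR after an effective dose of oligomycin. If its rise survives when FCCP's doesn't, look for redox cycling with a peroxide assay. Film some worms during the first fifteen minutes too, since increased movement alone can raise OCR.

If no inhibitor works in whole worms, the mitochondrial share is undetermined, so don't subtract the remaining OCR as non-mitochondrial. Compare each well's fractional rise over its pre-injection rate with FCCP and DMSO, and rely on TMRE for confirmation, or move to isolated mitochondria.

The sluggishness fits energy depletion, but those worms also received rotenone/antimycin. Score motility and ATP on a separate plate with only compound or DMSO at 2 and 24 hours before attributing it to your compound.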